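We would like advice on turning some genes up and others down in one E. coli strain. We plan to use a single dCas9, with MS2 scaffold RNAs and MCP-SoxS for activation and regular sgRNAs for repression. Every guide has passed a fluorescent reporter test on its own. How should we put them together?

First, convert your repressors to the MS2 scaffold that your activators carry. Regular sgRNAs apparently crowd scaffold RNAs off dCas9, even with nothing to target, and single-guide tests cannot reveal this. Next, let position assign the roles: bind about 81 bases before the transcription start to activate, and beyond the promoter to repress, which works despite SoxS recruitment. Finally, since not every lab sees the same interference, assay the guides separately, together and uninduced. Confirm each knockdown, and check that a repressor with no target leaves activation intact.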